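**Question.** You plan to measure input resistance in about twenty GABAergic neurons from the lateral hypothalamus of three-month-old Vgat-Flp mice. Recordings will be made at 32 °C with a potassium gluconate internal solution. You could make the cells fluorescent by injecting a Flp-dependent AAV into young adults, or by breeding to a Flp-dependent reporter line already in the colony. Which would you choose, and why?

**Model answer.** The options differ in how long a cell has to acquire an irreversible label. An inherited recorder is available from conception, so it accumulates cells that express the driver only in passing, along with those that keep expressing it. One introduced in adulthood cannot register anything earlier.

Breeding could therefore label hypothalamic neurons that made Flp during development but are not GABAergic at three months. Their resistances would be credited to the wrong population. Virus will miss some true GABAergic cells, but that costs little when only twenty are needed.

For this line and region, mislabeling is only a suspicion. The evidence from Cre lines in the basal forebrain shows how much the driver matters. There, ChAT-Cre crosses are usually about as specific as adult virus, and either is acceptable once ChAT staining confirms it. A Vgat-IRES-Cre cross, however, can also label most cholinergic neurons, so virus is preferred. Even in that region, laboratories do not all agree.

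I would choose virus and validate it. The basal forebrain procedure offers a starting point: inject about 30 nl at eight weeks, confirm the coordinates in a pilot, and patch away from the track four weeks later. Recombinase-negative littermates should show essentially no label, and in situ hybridization should find Vgat in nearly all fluorescent cells.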